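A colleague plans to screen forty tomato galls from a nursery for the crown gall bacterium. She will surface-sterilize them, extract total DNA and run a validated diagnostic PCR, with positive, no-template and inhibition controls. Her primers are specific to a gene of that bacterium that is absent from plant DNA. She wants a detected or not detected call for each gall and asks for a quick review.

Plant DNA swamps gall libraries when broad 16S primers copy chloroplast and mitochondrial rRNA genes along with bacterial ones. That calls for a sequenced pilot and host-matched, C3-capped blocking oligos, checked against unblocked reactions because success differs from lab to lab.

Her primers, however, target a gene the plant lacks. Organelle rRNA genes will not be amplified, which leaves a blocker nothing to suppress. Her controls already cover contamination and failed reactions. She should run the forty galls as planned and score them in the ordinary way.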